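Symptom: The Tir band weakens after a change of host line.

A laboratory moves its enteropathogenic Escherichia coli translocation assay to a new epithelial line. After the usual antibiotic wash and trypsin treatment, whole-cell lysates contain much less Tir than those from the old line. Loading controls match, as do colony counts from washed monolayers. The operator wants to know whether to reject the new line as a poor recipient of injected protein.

Cause: A band of this kind is made from all the Tir that trypsin could not reach. Some was injected from the surface, while some may sit within engulfed bacteria or have been secreted by them. Even a largely extracellular organism can enter one line several times more readily than another, so the old line may simply take up more. Matching colony counts conceal this, since attached and engulfed bacteria both form colonies.

Check: Reproduce the infection on slides of both lines, including an earlier sample before any rounding. Apply an antibody against the bacterial surface while the cells are intact. Fix, permeabilize, and restain with a different fluorophore. Tally doubly labeled bacteria as outside and those with only the later label as inside, covering about 150 cells per condition over independent infections.

Action: If Tir and internal bacteria per cell fall by similar factors, do not reject the line as poorly injected on this evidence. Dividing by external counts will not remove the internal contribution. If entry is rare or comparable in both lines, reduced injection is a fair reading.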